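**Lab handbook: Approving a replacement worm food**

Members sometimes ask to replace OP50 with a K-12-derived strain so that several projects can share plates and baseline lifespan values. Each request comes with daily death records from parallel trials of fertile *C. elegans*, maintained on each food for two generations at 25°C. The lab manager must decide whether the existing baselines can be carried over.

At this temperature, food mainly changes early-adult mortality, so approval cannot rest on a nonsignificant logrank result.

1. Prespecify the generalized Wilcoxon test (`survdiff` with `rho = 1`, stratified by trial), because late deaths can cancel an early difference under logrank. Report both.
2. Label Wilcoxon post hoc if added afterward, and confirm it in a fresh trial, because switching tests inflates false positives.
3. Carry baselines over only if the confidence interval for the Kaplan-Meier mean difference excludes changes that matter, because a p-value cannot bound that difference.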